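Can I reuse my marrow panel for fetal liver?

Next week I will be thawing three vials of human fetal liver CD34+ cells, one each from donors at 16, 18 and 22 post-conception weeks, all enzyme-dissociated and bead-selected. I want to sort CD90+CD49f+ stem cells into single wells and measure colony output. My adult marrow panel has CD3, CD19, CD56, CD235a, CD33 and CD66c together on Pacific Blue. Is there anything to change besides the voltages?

Move CD33 and CD66c out of Pacific Blue and into two channels of their own. You should expect each to stain a large portion of your fetal CD34+ cells, so your present dump would discard much of every vial. Whether the rare engrafting cells would be among them is unresolved, but you could be plating a selected subset without realising it.

Sort live CD34+CD38−CD45RA− singlets that co-express CD90 and CD49f, whatever their CD33 or CD66c signal. Use Fc block and titrated antibodies, and draw the two thresholds from fluorescence-minus-one controls on the fetal samples. Don't just put the line above the main peak. If your sorter supports index sorting, turn it on so that you can relate both markers to each well's colony.

Before ever putting them back, calculate what fraction of your stem cell gate is positive for each and for either. You would need negligible losses in two donors, plus satisfactory recovery from a small trial depletion. For next week, keep only CD3, CD19, CD56 and CD235a in the dump.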